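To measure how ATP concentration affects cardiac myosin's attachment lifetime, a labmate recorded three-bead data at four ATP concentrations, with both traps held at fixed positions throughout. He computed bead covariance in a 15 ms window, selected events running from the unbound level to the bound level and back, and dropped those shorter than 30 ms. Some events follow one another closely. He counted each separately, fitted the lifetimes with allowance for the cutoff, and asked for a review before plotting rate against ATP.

His approach is appropriate. Closely spaced events deserve suspicion when isometric feedback is engaged, because covariance can then rise briefly during an attachment and divide it. In such recordings, one first merges across gaps that are shorter than two windows and show no return of motor-bead force to baseline. His traps stayed fixed, so no feedback was acting and that reason for merging is absent. The force test may also discriminate poorly without feedback, and applying it could fuse real rebindings and lengthen the lifetimes. He should go on counting the events separately.

The usual procedure applies from start to finish.

1. Use the shortest covariance window that separates the two states. His 15 ms lies within the typical range of 8–15 ms.

2. Fit a pair of Gaussians to the covariance values from each recording of roughly 30 seconds, so that each recording has its own bound and unbound means.

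3. Accept excursions that go from the unbound mean to the bound mean and return. Refine their start and end times with the threshold giving the least overlap between the two distributions.

4. Exclude events below the dead time of twice the window, which is the 30 ms he used.

5. Estimate the rate with that cutoff included. For a single exponential, k = 1/(mean retained duration − 0.030 s), with durations in seconds. Compare the fitted curve with the observed durations to confirm that one exponential describes them.

6. If he also wants forces, average each bead's force from 2 ms after the start to 2 ms before the end, and subtract its baseline once it has relaxed after detachment.

As routine quality control, he should view a sample of the detected events on the raw traces and state the window and dead time in his methods. He can then plot the rates against ATP concentration as planned.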